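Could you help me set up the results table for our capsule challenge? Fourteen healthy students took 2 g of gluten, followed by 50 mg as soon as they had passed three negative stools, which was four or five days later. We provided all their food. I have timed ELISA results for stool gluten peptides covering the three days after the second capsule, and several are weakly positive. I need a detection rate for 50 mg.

Give each positive two columns, showing time since each capsule. Compare these with the provisional windows of 0.5 to at least 8 days for 2 g and 0.5–3 days for 50 mg. Yours overlap in every student, so mark positives fitting both "indeterminate, possible carryover". Three negatives do not prove clearance, because gram doses can resurface a week or more later as equally weak positives. Show rates counting those students as detected and undetected, and say that this design cannot isolate 50 mg. Rebound frequency is poorly known, so measure it in a group given only 2 g.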